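Pooled malaria screens are meant to find genes that parasites need inside mosquitoes. Some use a male-sterile background, supposedly normal after fertilisation. But when sterility comes from deleting map2, that background's DNA barcode dwindles erratically in the insect, possibly because the deletion also harms later growth.

Now take a simulated neural network. You scramble its connection strengths to see what learned wiring contributes, and performance crashes. But scrambling also leaves some neurons short of inhibition, probably making activity unstable, so you overrate the wiring. In each case, the intervention apparently takes away more than was ordered.

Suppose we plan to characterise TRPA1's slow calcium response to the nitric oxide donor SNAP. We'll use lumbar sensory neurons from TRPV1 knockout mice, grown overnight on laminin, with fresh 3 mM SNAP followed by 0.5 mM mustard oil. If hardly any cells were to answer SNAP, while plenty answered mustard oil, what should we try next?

Notice that we're treating an altered background as neutral. When parts depend on one another, clearing one away can damage the very thing we came to study. Our knockout resembles the sterile parasite line, and TRPA1 sensitivity, like the network's stability, is what we assumed would survive. We could wrongly conclude that TRPV1 carries the entire response.

In fact, TRPV1 deletion can almost silence TRPA1's response to SNAP, perhaps by withdrawing ongoing support, and strong mustard oil conceals the weakness. Check this, because evidence is sparse and reports conflict. Lidocaine and hemin still recruit many knockout neurons.

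Don't just image more cells, since you may only gather background. Go back to wildtype neurons, with and without 1 µM BCTC, started three minutes early to block TRPV1. Compare amplitudes and counts, expecting most slow responders to remain. Next, sensitise the knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated cells. If TRPA1 was merely weakened, some slow responses should return, while sensitised double knockouts should stay near background and still respond to ATP.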